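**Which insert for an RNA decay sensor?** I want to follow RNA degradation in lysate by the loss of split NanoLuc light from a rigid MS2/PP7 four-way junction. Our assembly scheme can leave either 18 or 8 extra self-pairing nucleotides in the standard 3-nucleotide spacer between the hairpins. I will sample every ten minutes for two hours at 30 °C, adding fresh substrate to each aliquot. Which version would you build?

**Best answer.** Substrate depletion is the usual worry when fading light is the readout, but fresh additions take care of it. Look instead at where the leftover sequence goes, which is into a rigid connection between two parts that work by contact. Paired sequence there acts like a screw thread, rotating one part as it advances, so the smaller alteration need not be the gentler one.

With two nucleotides to a pair and about 33 degrees per pair, your 18 come to nearly 300 degrees and your 8 to about 130. The short version would probably leave the NanoLuc halves pointing away from each other. An intact sensor would then start near background, leaving no decline to measure, and you might think that the RNA had been destroyed before the first sample.

Build the 18. In this scaffold it acts as roughly a full turn, and the added distance only dims it, whereas 8 acts as a half turn and can remove the signal even with flexible protein linkers. Fold the entire tag to check that your sequence really adds nine pairs. Before the time course, compare it with the standard tag at equal RNA amounts, alongside reporter without RNA. If it is too faint, scan from 0 to 22 added nucleotides to find where your own rebound peaks.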